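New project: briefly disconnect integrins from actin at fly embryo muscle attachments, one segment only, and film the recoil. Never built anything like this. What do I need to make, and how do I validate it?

I'd build a split talin whose halves are joined by AsLOV2 and Zdk2, a LOVTRAP pair that separates in weak blue light and rebinds in darkness. Unlit, it holds talin-scale loads of around 10 pN for minutes, whereas other dimers can be much weaker. It works in cultured cells, but may not hold fly muscle forces, so test that early.

1. Make talin (rhea) head and rod fragments, split in the linker at the equivalent of human talin-1 residue 447: head-mCherry-AsLOV2 and Zdk2-YPet-rod. Image at 514 and 561 nm, since 488 nm will trigger release.
2. Use AsLOV2 V416L for reliable disruption, because its slow rebinding limits reconnection between pulses. Make wild type too for recovery experiments, and avoid fast-rebinding I427T. Add a light-insensitive version (C450A, L514K, G528A, L531E and N538E combined) and a full-length talin control. Check light-dependent dissociation in S2 cells before ordering injections.
3. Insert the transgenes at defined attP sites, aiming for near-native expression, and add a spectrally compatible muscle marker. Cross into a rhea null, using germline clones to remove maternal talin, which would otherwise carry the load.
4. Confirm rescue in darkness. Both halves together should give normal attachments through stages 16 and 17, while either alone should fail. Handle embryos under red light.
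5. Mount dechorionated late stage 16 embryos in halocarbon oil. Record a baseline, then scan one segment's attachments with repeated 458 nm pulses, starting near 3 mW/cm², for 10 to 60 seconds, filming at two to five frames per second. Attachments at segment borders are shared, so target lateral transverse muscle tips for the cleanest confinement.
6. Measure rod displacement from the head, initial recoil speed and recovery. Neighboring segments and illuminated light-insensitive embryos should stay attached. Laser cutting provides a positive control for tension. Large recoils may not reverse, so find the shortest effective exposure.

If dark rescue fails, try another split position or Zdk variant. If release is weak, shorten the pulse interval. The photocleavable protein PhoCl is a poor fallback, since it is irreversible and can fail to release talin even under intense 405 nm light. If the halves separate without recoil, suspect parallel links to actin and try older, contracting embryos. Allow six to nine months, and practice the imaging and laser cuts while the crosses run.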